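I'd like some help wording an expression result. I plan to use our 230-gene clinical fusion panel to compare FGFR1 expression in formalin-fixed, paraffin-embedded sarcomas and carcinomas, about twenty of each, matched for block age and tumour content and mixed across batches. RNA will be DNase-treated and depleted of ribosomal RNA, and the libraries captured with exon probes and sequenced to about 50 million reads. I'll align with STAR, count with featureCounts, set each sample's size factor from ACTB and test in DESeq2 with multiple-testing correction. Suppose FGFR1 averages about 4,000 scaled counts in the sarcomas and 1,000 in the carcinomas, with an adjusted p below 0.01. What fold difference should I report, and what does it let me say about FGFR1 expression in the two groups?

Dividing 4,000 by 1,000 gives four, but with ACTB setting every size factor, the quantity being compared is FGFR1 relative to ACTB. That equals the FGFR1 difference only if ACTB is expressed at the same average level in both groups.

This is a doubtful assumption across lineages. Beta-actin responds to cytoskeletal organisation, motility and differentiation, all of which differ between mesenchymal and epithelial tumours. Random variation between tumours would mostly add noise, but a systematic difference passes straight into your fold change. Matching blocks and mixing batches will not remove it, and the small p value cannot detect it, because DESeq2 takes your size factors as given.

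As a rough judgement, a 1.5- to twofold ACTB difference is quite plausible. If ACTB were twice as high in sarcomas, the real FGFR1 difference would be eightfold, and if it were half as high, the difference would be twofold. Erasing the result would require ACTB to be fourfold lower in sarcomas, which is unlikely for actin-rich mesenchymal tumours. The direction is therefore much safer than the magnitude.

You can address this with the existing data. Recalculate size factors from several housekeeping genes from different pathways, chosen for stability across both groups, and check how ACTB behaves against them. Compare that with DESeq2's median-of-ratios result, remembering that a selected cancer panel may not consist mostly of unchanged genes. If the two agree, report that fold change with its confidence interval.

For now, I would write: "FGFR1 expression relative to ACTB was about fourfold higher in sarcomas than in carcinomas (adjusted p < 0.01)." This suggests that FGFR1 RNA is higher on average in these sarcomas, but you should not claim that FGFR1 itself is fourfold higher until the renormalisation supports it.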